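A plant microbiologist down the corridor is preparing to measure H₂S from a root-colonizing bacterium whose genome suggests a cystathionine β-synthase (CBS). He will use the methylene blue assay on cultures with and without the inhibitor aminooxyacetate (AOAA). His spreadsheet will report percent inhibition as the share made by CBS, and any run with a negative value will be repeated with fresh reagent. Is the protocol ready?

It is not ready, because the repeat rule could throw away his most informative result. Negative inhibition can be biological. Aerobic LB cultures of *Shewanella oneidensis* MR-1 at 30°C release extra H₂S when given 50 μM AOAA, and also when *cysK* is deleted. The CBS homologs there are annotated as cysteine synthases, enzymes that ordinarily consume sulfide. His root bacterium may respond differently, but with homology as his only evidence he should prepare for both signs.

The column for the CBS share must also go. AOAA inhibits many pyridoxal phosphate enzymes, and the assay reports the balance of production and removal.

I would have him grow matched cultures in his standard medium, starting with 50 μM AOAA, and keep the assay unsaturated. He should report treated H₂S per unit of cell density divided by the untreated value. If that ratio is reproducibly above one, he should retain the runs and measure a *cysK* knockout, the complemented knockout and the wild type together, to learn whether the gene limits release.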